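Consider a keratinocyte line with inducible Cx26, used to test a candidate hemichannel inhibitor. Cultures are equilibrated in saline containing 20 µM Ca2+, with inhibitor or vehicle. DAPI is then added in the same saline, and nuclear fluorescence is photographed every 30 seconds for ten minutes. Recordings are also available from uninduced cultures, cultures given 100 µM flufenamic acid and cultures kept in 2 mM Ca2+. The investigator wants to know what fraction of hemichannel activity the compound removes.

The signal here comes from DAPI entering cells and binding DNA, so the ordinary comparison of uptake rates is appropriate. A 20 µM starting bath becomes a concern when activity is measured by restoring Ca2+ and integrating a calcium indicator's response. In keratinocytes, most of that area comes from a delayed wave, possibly intracellular amplification, which can be present after 60 µM preincubation yet absent after 20 µM. DAPI accumulation does not require that wave. Keep the buffer and analyze the recordings as follows.

1. Outline the nuclei and subtract the background of a cell-free region from each frame. Exclude detached cells and those that stain intensely at once, applying the same rule to every group, because damaged membranes admit dye independently of hemichannels.
2. Confirm that illumination, exposure and dye concentration match across groups, and that the nuclei do not saturate the camera.
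3. Average the nuclear intensities within each culture and plot them against time. Fit a straight line to the initial linear portion, using the same interval throughout. Its slope is the uptake rate.
4. Check the controls. Induced cultures in low Ca2+ should take up dye faster than uninduced cultures, and both flufenamic acid and 2 mM Ca2+ should slow uptake. Since flufenamic acid is not selective, the uninduced cultures are important for attributing the signal to Cx26.
5. Calculate fractional inhibition as 1 − (inhibitor slope − uninduced slope)/(vehicle slope − uninduced slope). The subtraction removes uptake that does not depend on the induced connexin.
6. Summarize the result across independent cultures, with its uncertainty. Nuclei sharing a dish are not independent replicates.

Report this value as the fraction of Cx26-dependent dye uptake blocked at the tested dose in 20 µM Ca2+.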